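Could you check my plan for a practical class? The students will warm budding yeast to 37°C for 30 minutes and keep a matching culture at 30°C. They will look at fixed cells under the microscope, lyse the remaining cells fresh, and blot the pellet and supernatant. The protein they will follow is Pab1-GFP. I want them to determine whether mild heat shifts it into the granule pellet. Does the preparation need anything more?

Your preparation is suitable. Extra work is needed when mild heat gives a protein foci in fixed cells but no enrichment in native pellets, as happens with Tpk3-GFP at 37°C. That calls for crosslinking before lysis and a look at live cells. Your students are following Pab1 itself, which is enriched in native pellets at this temperature. Crosslinking their lysate samples would add time and could introduce artefacts.

Have them harvest, wash and lyse both cultures unfixed and in the same way. They should clear the lysates at 2,000 × g for 10 minutes at 4°C, then spin the cleared material at 10,000 × g for another 10 minutes at 4°C.

Next they should blot both fractions for Pab1-GFP and for Pyk1, a cytosolic enzyme that should remain soluble. Ask them to calculate the pellet-to-supernatant ratio for each culture. A higher ratio after warming answers the question you have set about Pab1. Go ahead with native fractionation for the class.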